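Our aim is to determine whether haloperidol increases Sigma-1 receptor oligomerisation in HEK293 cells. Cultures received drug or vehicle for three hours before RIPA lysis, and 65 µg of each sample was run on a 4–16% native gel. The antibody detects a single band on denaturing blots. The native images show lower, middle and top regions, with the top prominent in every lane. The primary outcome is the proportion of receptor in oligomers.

A prominent top region at 65 µg of RIPA lysate suggests background, which a clean denaturing blot cannot rule out. Including it would overstate oligomers and understate haloperidol's effect. The outcome will therefore be O/(O+P) within each lane, where O is middle (oligomer) intensity and P is lower (protomer) intensity. These assignments remain provisional until both regions prove absent from knockout cells and BD-1047 (2 µM, three hours) moves signal from P to O. We will also check that the top survives knockout and diminishes at 25 µg.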